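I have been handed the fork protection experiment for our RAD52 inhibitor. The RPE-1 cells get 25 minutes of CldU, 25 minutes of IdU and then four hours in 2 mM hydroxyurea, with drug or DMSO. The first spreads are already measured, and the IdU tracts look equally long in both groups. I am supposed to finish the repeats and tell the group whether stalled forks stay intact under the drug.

Repeats alone won't answer this. If only one nascent strand is degraded, its labelled partner still stains full length. I need S1 nuclease to remove that survivor.

I'll permeabilise the cells with 0.5% Triton X-100 buffer, wash, and give them 20 U/mL S1 in pH 4.6 zinc-containing buffer, or buffer alone, for 30 minutes at 37°C before spreading. I'll run everything with and without 50 µM mirin. Shortening against digested DMSO controls that needs S1 and is rescued by mirin would support hidden MRE11-dependent degradation. The RAD52 evidence is thin, so I'll replicate this independently.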